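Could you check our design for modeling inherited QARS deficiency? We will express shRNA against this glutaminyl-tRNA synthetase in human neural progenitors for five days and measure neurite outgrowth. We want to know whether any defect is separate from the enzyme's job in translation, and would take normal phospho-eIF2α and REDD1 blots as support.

Those blots stay normal in QARS-depleted U2OS cells despite roughly 70% less synthesis, perhaps because GCN2 stays inactive and REDD1 turnover adapts. Progenitors could mislead you likewise. On day five, pulse with [³⁵S]methionine/cysteine for two hours in complete medium. Normalize acid-precipitable counts to protein, subtract a cycloheximide-blocked background, and compare each hairpin with non-targeting shRNA. If synthesis drops, a useful control is five days of cycloheximide titrated to match, confirmed with lactimidomycin, to see whether outgrowth suffers similarly. Put the labeling into your first experiment.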